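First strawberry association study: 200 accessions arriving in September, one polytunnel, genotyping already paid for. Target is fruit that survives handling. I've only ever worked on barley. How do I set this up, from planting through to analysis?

I'd grow replicated clones on tabletops and measure firmness and damage after storage. The big change from barley is that each plot ripens over weeks, so picking consistently matters enormously.

1. Before September, confirm plant type, health status and which accessions are everbearers. Check that the genotyping suits an octoploid.
2. Use an alpha design with three replicates of two plants, plus repeated firm and soft checks. Those 1,200 or so plants need about 200 m of tabletop. If space is tight, use two replicates and keep every accession.
3. Plant promptly in coir with crowns at the surface, drip feeding at about pH 5.8 and EC 1.5 mS/cm. Sample young leaves for DNA, and remove runners so identities don't mix.
4. Leave the tunnel cold over winter for chilling. In spring, protect flowers from frost, bring in bumblebees, and watch for mildew, Botrytis, mites and spotted wing drosophila.
5. Pick two or three mornings a week against a colour standard. Aim for 12 to 20 sound berries per plot over at least three dates, recording weight, date and picker.
6. Test half for firmness that day at a constant fruit temperature. A 3 mm flat probe driven 5 mm into the side at 1 mm/s is a reasonable start. A stand-mounted penetrometer will do if you have no texture analyser. On the intact side, have trained assessors score skin (thumb rub) and flesh (gentle squeeze) separately from 1 to 9, since their genetics partly differ. Don't substitute a non-destructive compression tester, which may miss genetic differences that fingers detect.
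7. Give the rest a standard shake or drop, hold for three days at 4°C and one at room temperature, then score bruising, leakage and rot separately.
8. Estimate accession means with a mixed model accounting for position, pick date and assessor. Keep both hand scores as main traits unless your instrument matches their heritability and genomic predictive ability. Run the association in GAPIT or GEMMA with kinship, adding principal components if needed. Diploid coding works for subgenome-specific markers. Filter at 5% minor allele frequency, and check whether hits merely track fruit size or flowering type.

With 200 accessions, expect to find only large effects, and plan a second season to confirm them. Rehearse on shop fruit this winter, training assessors together and adjusting the handling test until about half the berries bruise.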